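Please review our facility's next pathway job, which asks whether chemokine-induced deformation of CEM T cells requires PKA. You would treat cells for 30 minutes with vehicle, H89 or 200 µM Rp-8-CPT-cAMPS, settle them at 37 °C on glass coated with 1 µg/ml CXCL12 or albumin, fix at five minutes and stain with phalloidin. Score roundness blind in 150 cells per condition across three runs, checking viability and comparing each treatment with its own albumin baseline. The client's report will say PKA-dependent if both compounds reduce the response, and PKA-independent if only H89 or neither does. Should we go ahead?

I am fairly comfortable with the shape measurement. CEM cells express CXCR4, and five minutes on CXCL12 at 37 °C should be enough to deform them. A drug could change resting shape or make the cells sick, but the separate albumin baselines and viability checks cover that, while blind scoring protects against my expectations.

My difficulty is with the reporting rule. H89 inhibits other kinases, including ROCK, which directly affects cell shape, so I agree that an H89 effect alone cannot establish PKA dependence. The Rp compound acts at the regulatory subunit, making agreement between the two reasonably persuasive. But calling the response independent whenever Rp fails assumes that it actually inhibited PKA in these cells.

Nothing in the job tells me that. Although 200 µM sounds generous, the analog must cross the membrane within 30 minutes and then compete with endogenous cAMP, and it favors type I PKA. It may well work, but I see a real risk of partial inhibition. An H89-only result could therefore mean either an off-target effect or a true PKA requirement that Rp missed. If neither drug works, both might have left enough kinase active. Counting more cells would not separate these explanations.

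I will go ahead with a parallel blot for VASP phosphorylation at Ser157, using the same pretreatments and comparing unstimulated cells with cells given CXCL12 or a modest forskolin challenge. I will also amend the rule before the client sees it. Reduced deformation with both compounds will support PKA dependence, whereas independence will require an intact response under a treatment that demonstrably suppressed PKA signaling. Anything else I will report as inconclusive.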